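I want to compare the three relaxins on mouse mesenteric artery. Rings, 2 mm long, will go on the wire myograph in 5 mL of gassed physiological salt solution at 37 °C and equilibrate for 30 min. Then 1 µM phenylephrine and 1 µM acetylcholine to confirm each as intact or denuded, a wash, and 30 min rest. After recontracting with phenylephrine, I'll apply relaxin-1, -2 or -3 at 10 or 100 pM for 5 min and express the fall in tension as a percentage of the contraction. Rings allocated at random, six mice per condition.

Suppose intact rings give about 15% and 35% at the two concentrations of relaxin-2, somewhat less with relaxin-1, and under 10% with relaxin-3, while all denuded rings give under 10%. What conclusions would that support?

We are comparing each ring with its own tension five minutes earlier, so any spontaneous fade of the phenylephrine contraction gets counted as relaxation. Would the denuded rings cancel that error? Not necessarily, because endothelium can itself erode a contraction through nitric oxide and hyperpolarization. Intact rings could fade more even without peptide.

However, we also have intact rings given relaxin-3, with the same acetylcholine exposure, wash, addition and timing, and they lose under 10%. Unless relaxin-3 is a constrictor that happens to mask a large fade, which is unlikely at these concentrations, that caps the drift at about 10%. Drift would also have no reason to rise from 15% to 35% with concentration in randomly allocated rings. It could account for much of the 15%, but at least 25 points or so of the 35% remain.

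What else differs? Denuded rings may contract harder, so the same fall in force becomes a smaller percentage. To turn 35% into under 10% by that arithmetic, their contraction would have to be more than three and a half times larger. That is more than we would usually expect, and the raw tensions will show it, as well as whether denuding damaged the muscle. The comparison between peptides in intact rings doesn't have this problem.

So we can conclude that relaxin-2 produces rapid, concentration-dependent, endothelium-dependent relaxation at picomolar concentrations, most convincingly at 100 pM. Relaxin-1 appears to do the same somewhat less strongly, although ranking those two depends on the scatter. Relaxin-3 has little or no effect at these concentrations within five minutes. A vehicle time control in intact rings would refine the net sizes and tell us whether the smallest responses are real, but the main reading stands without it. The pattern fits RXFP1, though it doesn't establish the receptor or mediator, and two concentrations won't give us EC50 values or maximal effects.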